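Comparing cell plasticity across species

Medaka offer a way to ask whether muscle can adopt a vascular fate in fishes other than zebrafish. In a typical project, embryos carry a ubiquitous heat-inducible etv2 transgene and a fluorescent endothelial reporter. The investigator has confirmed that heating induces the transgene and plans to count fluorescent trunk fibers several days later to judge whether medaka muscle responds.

The usual precaution against a false negative is to induce repeatedly, but this can create one. Etv2 normally acts briefly. In zebrafish, expect robust ectopic kdrl:GFP from one shock and essentially none from four given 12 hours apart. That evidence is qualitative and may not transfer, so find the responsive age with single shocks, then compare one, two and four at matched starting and imaging ages. Include heated noncarriers and inspect native vessels. Also try continuous induction with and without withdrawal, since cultured human cells can convert under sustained ETV2.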